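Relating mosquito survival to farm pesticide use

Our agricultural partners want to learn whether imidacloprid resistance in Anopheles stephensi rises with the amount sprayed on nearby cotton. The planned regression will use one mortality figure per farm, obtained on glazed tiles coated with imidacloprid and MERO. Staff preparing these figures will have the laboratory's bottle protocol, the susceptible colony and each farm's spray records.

1. Do not copy the bottle dose by area. This mixture is less potent against An. stephensi on tiles, so even susceptible farm populations can look resistant.
2. Start at 2000 ppm MERO. Include MERO-only controls beside bare and acetone-only tiles, because this exceeds WHO sublethal levels.
3. Fit the susceptible colony's tile dose-response curve over several orders of magnitude, up to 500 mg/m². This essential step shows what susceptible mosquitoes survive.
4. Try twice the LC99.9 as a provisional dose, since it should kill virtually all susceptible females. Test every farm under those conditions and regress the resulting mortalities on spray use.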